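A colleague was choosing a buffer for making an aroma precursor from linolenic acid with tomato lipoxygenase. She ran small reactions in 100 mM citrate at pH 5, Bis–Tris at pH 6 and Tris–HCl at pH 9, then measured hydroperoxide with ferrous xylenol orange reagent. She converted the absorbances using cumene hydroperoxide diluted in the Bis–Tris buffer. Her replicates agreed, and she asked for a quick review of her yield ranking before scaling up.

The ranking is not yet usable, because only the Bis–Tris reactions have a valid calibration. Although this reagent is strongly acidic, its response changes with the buffer and pH of the sample. Citrate at pH 5 and Tris at pH 9 can each give roughly half as much color again as Bis–Tris at pH 6, enough to make a poorer condition look like the winner. Replication simply repeats that error.

She should redo the measurement with three standard series, each with a blank and each made in the corresponding batch of 100 mM reaction buffer. Every well receives 30 µL of solution and 150 µL of fresh reagent, and is read at 570 nm after 15 minutes at room temperature. She should subtract the appropriate no-enzyme control, divide by that buffer's own linear slope, and rank the yields again.

Buffer effects are documented only for the cumene standard, so she should also verify a known concentration of linolenic hydroperoxide in each condition. Cumene equivalents will understate that product by about a fifth.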